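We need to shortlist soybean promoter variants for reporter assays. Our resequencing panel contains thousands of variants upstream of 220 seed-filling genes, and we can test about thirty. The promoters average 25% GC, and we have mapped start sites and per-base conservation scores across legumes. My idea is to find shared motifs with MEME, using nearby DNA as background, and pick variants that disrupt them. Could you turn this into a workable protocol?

The most important change is to discover motifs under two backgrounds and control for composition afterwards. Against nearby AT-rich DNA, a real but modestly enriched AT-rich motif can look too ordinary to report, and its variants would never reach your shortlist.

1. Remove recently duplicated promoters. Begin with 200 bases upstream of each start site, then try 500, since extra length can dilute signals.
2. Train one background on a few kilobases around these start sites and another on all soybean promoters. Run MEME identically with each, add a word-enumeration program such as Weeder, and pool everything.
3. Mask the strongest motif and search again, masking the same length in controls. This cannot replace the second background.
4. Scan with the candidates and known plant binding matrices. Loosen a threshold only if the peak near the start site grows with few extra distant matches.
5. Run three tests, correcting for the number of motifs.
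   - For position, count k proximal sites and m sites in an equally long adjacent upstream window. Use a one-sided binomial test with k + m trials and probability 0.5.
   - For enrichment, make 10,000 dinucleotide-preserving shuffles. Divide the observed count by the shuffled mean, and take p as the fraction of shuffles reaching the observed count.
   - For conservation, compare scores within sites against other promoter bases by a one-sided rank-sum test.

Choose variants first from motifs passing all three. Plot site positions before dropping the others, because narrow peaks and GC gradients can defeat the window comparison. Anything found only under the genome-wide background may be an artifact until tested.

Support for this approach comes from one gene family, and no background or Markov order is established as best. Confirm that your settings recover known seed elements, such as the RY motif. Rare or degenerate sites may still escape.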